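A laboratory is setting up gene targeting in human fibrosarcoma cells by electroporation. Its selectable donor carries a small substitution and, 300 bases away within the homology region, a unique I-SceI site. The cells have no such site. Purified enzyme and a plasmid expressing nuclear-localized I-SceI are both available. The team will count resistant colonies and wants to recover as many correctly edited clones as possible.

**Question 1. Should the team digest the donor before electroporation?**

No. Although free ends promote integration, pre-cut donor can give about a third as many colonies and may give no targeted clones, possibly because it degrades. The team should deliver 10 micrograms of circular donor with about 13 micrograms of expression plasmid in 0.8 mL, so that cleavage happens inside the cells.

**Question 2. Is the substitution well placed?**

It is too close, and most targeted clones would probably lack it. The team should move the cut about 1 kb away, preserving homology on both sides. This spacing is thinly supported, so candidates need sequencing as well as PCR across both junctions.

**Question 3. How can the team check the delivery advice, given that other systems behave differently?**

It should compare both preparations and uncut donor without nuclease at several densities, equalizing DNA with empty vector. About 500 unselected cells per condition provide the plating efficiency. Integration frequency is then resistant colonies divided by the product of cells plated and plating efficiency.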